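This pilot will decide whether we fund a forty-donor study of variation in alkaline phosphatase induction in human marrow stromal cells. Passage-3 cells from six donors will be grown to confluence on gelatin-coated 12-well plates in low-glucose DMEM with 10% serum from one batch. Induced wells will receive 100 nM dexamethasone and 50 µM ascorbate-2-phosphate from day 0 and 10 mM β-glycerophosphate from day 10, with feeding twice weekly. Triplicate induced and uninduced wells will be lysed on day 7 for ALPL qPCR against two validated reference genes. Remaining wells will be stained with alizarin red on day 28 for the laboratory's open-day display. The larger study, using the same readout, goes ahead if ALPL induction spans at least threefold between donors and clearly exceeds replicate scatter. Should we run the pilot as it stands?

The first thing that catches my eye is that β-glycerophosphate arrives on day 10, after you have lysed the qPCR wells. That would matter if ALPL induction needed it, but it mainly supplies phosphate for mineral deposition. Dexamethasone drives the early response and is present from day 0, so day 7 is a reasonable time to look. Twice-weekly feeding would worry me with plain ascorbate, which decays quickly, but you are using the stable phosphate form.

Then there are the late cultures. At 10 mM, β-glycerophosphate can produce alizarin-positive deposits without true bone formation, and confluent layers can peel by day 28. Neither can affect RNA collected three weeks earlier, and the stain is only for display. Likewise, ALPL transcript doesn't establish enzyme activity or bone-forming ability, but the larger study uses the same readout, so the pilot is testing the right measurement.

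Could something else masquerade as donor variation? Passage and serum batch are matched, starting at confluence limits the effect of different growth rates, and each donor has uninduced controls. Two validated reference genes guard against a shifting normalizer. Fold induction can become unstable when the baseline is near the detection limit, but marrow stromal cells normally express readily measurable ALPL, and such noise would show in your triplicates. A threefold span is about 1.6 cycles, comfortably above the few tenths of a cycle typical of good replicates, and your rule already requires it to exceed the scatter you actually get.

Six donors won't estimate the population variance precisely and could miss rare extreme responders. You are only asking whether substantial variation is readily apparent, though, and six is a reasonable number for that.

I'm confident the design can support this funding decision, whichever way the result falls. Run the pilot as it stands.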